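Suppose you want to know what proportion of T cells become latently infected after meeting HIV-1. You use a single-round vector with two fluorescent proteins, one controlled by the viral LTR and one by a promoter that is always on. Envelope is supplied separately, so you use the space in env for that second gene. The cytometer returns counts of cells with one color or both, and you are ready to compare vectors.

That space in env has another job. It is part of the intron separating the coding exons of tat and rev, and a promoter cassette there can sharply reduce their messages. Without enough Tat, transcription stalls. Without enough Rev, a Gag-linked reporter's RNA stays in the nucleus. You end up counting silence that you built yourself.

So put the cassette after the second exons, around where env meets nef. Yes, you lose Nef, and you should accept that. Knock out env with its own internal deletion, sparing the splice sites, Rev response element, polypurine tract and 3′ LTR.

Then remember that adding more virus makes latency look rarer. Run a dilution series for every vector. Divide double positives by all cells with the constitutive color, plot that against total infection, and compare Deming fits only where infection levels overlap.

Not every group sees the insertion defect, so find out whether you have it. Transfect your vector alongside its unmodified parent and compare spliced tat/rev RNA, normalized to gag.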